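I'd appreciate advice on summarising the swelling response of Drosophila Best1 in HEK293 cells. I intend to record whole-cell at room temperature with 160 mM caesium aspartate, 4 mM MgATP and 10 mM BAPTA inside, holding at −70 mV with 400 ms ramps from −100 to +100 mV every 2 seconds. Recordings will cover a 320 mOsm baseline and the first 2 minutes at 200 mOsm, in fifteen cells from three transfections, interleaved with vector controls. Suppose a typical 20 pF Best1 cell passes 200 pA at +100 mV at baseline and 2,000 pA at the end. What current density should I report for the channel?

Dividing by 20 pF, I get 10 pA/pF at baseline and 100 pA/pF at the end, an increase of 90 pA/pF. What I need to decide is how much of that belongs to Best1.

HEK293 cells have their own swelling-activated chloride current, carried by LRRC8 channels, and with ATP inside and 200 mOsm outside it can eventually reach this size. However, it generally builds over several minutes, and room temperature and strong calcium buffering don't favour rapid activation. To explain even half the increase, it would have to supply 900 pA within two minutes. I would expect a smaller contribution that early, and the interleaved vector cells measure it under the same conditions.

Would that background really cancel? Best1 cells differ in carrying an overexpressed membrane protein, which might alter swelling or boost the native current. If vector cells gained, say, 10 pA/pF, the boost would have to be four- to fivefold to account for half the response, and I see no particular reason to expect that. The ramps also offer a check, since a boosted native current should retain the outwardly rectifying shape seen in vector cells. A distinct shape and earlier onset would support Best1.

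The baseline isn't necessarily equivalent either, because it may contain resting Best1 current as well as leak. Subtracting it could remove some real channel activity, but at most a tenth of the final value, so giving both numbers covers that.

I would report a swelling-induced increase of 90 pA/pF at +100 mV after two minutes at 200 mOsm, from 10 to 100 pA/pF, calculated per cell using its initial capacitance. I would show the time-matched vector increase beside it and take the difference as the Best1-dependent component, which I expect to be most of the 90. That describes the two-minute response at this expression level, which need not be the maximum.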